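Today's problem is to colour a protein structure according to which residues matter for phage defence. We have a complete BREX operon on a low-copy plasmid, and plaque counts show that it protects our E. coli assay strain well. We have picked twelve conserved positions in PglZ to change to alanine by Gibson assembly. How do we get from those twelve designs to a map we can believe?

Most of you would first recover the assemblies in DH10B. But an active defence operon may harm a cloning strain, so the colonies that grow can carry broken copies. You would then colour a harmless substitution as essential because of damage in another gene. Instead, transform each assembly straight into the assay strain, where the wild type stays intact and active, and sequence whole plasmids before counting plaques. Evidence for this hazard is limited, so rebuild the wild type alongside as a check. If that also comes back damaged, suspect the host first.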